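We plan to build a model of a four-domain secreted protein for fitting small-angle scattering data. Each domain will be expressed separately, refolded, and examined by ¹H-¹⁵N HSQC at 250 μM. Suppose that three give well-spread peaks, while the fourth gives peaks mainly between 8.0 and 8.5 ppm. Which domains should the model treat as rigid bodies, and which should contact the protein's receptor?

Begin with how a peak arises. A fold gives amides distinct environments, which spreads their shifts. Linewidth, however, grows with tumbling time, which is roughly proportional to particle volume. Rigid residues in a large particle thus fade from view while mobile segments remain. It follows that clustered peaks describe only the visible residues, and cannot alone justify modeling a flexible chain.

Refolded TGM-D1 gives such a spectrum, yet shows many dispersed peaks at 20 μM in 10 mM CHAPS. Aggregation of a folded domain is the likely cause, though CHAPS might instead stabilize a marginal fold. Start your fourth domain there: dilute to 20 μM, raise CHAPS stepwise to 10 mM, and record again. If peaks disperse, compare 20 μM samples with and without CHAPS, using equally long acquisitions, before assuming a fold in the scattering buffer. If they stay clustered, revisit disulfides, refolding and boundaries.

Detergent can also give misleading negatives, since TGM-D1 perturbs labeled TβRI without CHAPS but shows no significant response itself in CHAPS. Before assigning contacts, add 1.2 equivalents of each unlabeled domain to labeled receptor without detergent, and compare intensities and shifts with a nonbinding control.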